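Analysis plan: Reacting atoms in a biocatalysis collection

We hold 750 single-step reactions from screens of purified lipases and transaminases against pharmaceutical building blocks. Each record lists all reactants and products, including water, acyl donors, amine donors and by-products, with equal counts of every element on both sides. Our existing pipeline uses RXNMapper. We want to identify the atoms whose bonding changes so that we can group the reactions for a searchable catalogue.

These records arise from writing out the full equation for each enzyme reaction, so every product atom has a source among the reactants. We will run RXNMapper as usual.

Mapper choice becomes a particular concern when a record shows only a substrate and its metabolite. An added atom then has no source, and RXNMapper can assign an existing atom to it, inventing bond changes. That would be a reason to prefer maximum common substructure alignment or LocalMapper. Here, the water oxygen, transferred acyl group and incoming nitrogen are all supplied in the record. That cause of error is absent, and mapper rankings for unbalanced pairs do not carry over.

We will standardise charges and tautomers, map each complete equation, and compare the bonds at each mapped atom before and after reaction. Atoms with broken bonds, new bonds or changed bond orders will define the reaction centre. We will group records by those centres, and a chemist will check a random sample as routine quality control before the catalogue is released.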